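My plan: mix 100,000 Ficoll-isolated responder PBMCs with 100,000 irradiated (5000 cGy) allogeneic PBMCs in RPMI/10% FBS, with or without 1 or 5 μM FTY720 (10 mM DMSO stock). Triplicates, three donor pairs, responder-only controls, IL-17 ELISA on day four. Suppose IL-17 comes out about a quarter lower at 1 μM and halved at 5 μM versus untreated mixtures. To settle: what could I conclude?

The obvious reading is that FTY720 lowers IL-17 output in the mixed lymphocyte reaction, with a larger effect at the higher concentration. The responder-only wells will show how much of the untreated signal depends on allogeneic stimulation. I will average the triplicates, express each treated value relative to its own untreated mixture, and look for the same trend in all three donor pairs, which are my independent replicates.

The untreated mixtures lack DMSO as well as drug, so could the solvent explain the fall? From a 10 mM stock, 1 μM is a 1:10,000 dilution, giving 0.01% DMSO, and 5 μM is a 1:2,000 dilution, giving 0.05%. PBMC cultures generally tolerate 0.1%, and substantial suppression usually takes roughly 0.5–1% or more. To explain my result, DMSO would have to halve IL-17 at about a tenth of that level or less, and remove a quarter at about a fiftieth. That is not plausible. Matching the solvent across wells is easy when I set up, but its absence would not change this interpretation.

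The straightforward reading holds. Provided that the donor pairs agree, I can conclude that FTY720 reduces the IL-17 accumulated over four days in these allogeneic cultures in a concentration-dependent way, by about 25% at 1 μM and 50% at 5 μM. That describes the output of the whole culture, whether it comes from fewer producing cells or less secretion by each.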